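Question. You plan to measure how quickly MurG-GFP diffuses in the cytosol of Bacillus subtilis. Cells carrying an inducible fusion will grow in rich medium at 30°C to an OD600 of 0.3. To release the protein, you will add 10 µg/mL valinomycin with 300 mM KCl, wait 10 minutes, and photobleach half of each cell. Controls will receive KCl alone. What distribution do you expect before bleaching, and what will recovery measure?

Model answer. Insufficient potassium is the obvious concern with valinomycin, but 300 mM is enough to support depolarization.

The weaker assumption is that removing something which holds certain proteins in place will free this one. A protein that doesn't need that support can stay attached, and if it prefers a particular kind of surroundings, it goes wherever they go. We must therefore ask both how it binds and what becomes of its surroundings.

MinD and MreB need the membrane potential, but MurG apparently does not. It follows fluid membrane microdomains, and their response has to be known from observation: they cluster. Probably MreB, itself clustered by depolarization, gathers some into patches and leaves others alone. Recovery would thus largely reflect membrane-associated protein, and reporting it as cytosolic diffusion would probably understate the mobility of free MurG.

I expect MurG to remain on the membrane, in large foci with small ones surviving beside them. Before bleaching anything, I would image at 10 and 30 minutes and score large foci, small foci and cytosolic signal separately. Lipid II binders also make large foci, so the rest of the signal identifies the response: small foci persist with valinomycin, vanish with vancomycin, and give way to cytosolic fluorescence with nisin. For a cytosolic pool I would try nisin, titrated to slow growth by 50–70% without lysis, and measure only phase-dense cells, away from their foci.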